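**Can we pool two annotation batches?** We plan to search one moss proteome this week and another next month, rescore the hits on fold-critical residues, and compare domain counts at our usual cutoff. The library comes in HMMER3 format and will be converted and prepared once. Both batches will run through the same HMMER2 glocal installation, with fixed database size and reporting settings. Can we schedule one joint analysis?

**Best answer:** Applying one threshold to two hit lists invites a question about how each was produced. Searches that admit candidates differently can leave wrong answers that look unequally convincing. That probably helps explain why HMMER3 local false hits look stronger after fold-critical rescoring than HMMER2 glocal ones, and need a cutoff roughly 100 to 1,000 times stricter.

Such a mismatch requires two search procedures, however. In your plan, HMMER3 is only the original file format. Every alignment comes from the same program, models and settings. Pool the batches, apply your usual cutoff to both, and schedule the single analysis.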